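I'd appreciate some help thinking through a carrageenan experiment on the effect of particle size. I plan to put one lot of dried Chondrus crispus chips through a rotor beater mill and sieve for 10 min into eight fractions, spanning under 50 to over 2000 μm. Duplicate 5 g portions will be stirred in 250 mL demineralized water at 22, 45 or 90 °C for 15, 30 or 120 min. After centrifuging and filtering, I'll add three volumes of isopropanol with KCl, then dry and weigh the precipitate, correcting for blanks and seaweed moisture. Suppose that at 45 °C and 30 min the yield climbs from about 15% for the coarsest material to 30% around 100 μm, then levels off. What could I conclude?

A 30% yield from 5 g is about 1.5 g in 250 mL, or 6 g/L, against roughly 2 to 3 g of carrageenan likely to be present. Water is in large excess, and the finest fractions are probably leaving some polymer behind. For a rough diffusion coefficient of 10⁻¹¹ m²/s in swollen tissue, 30 minutes allows movement over about 100 to 200 μm. Particles near 100 μm can therefore release most of their soluble polymer, while chips several hundred micrometres thick cannot. Both the rise and the position of the plateau are physically reasonable.

Sieving could also sort the material, sending salts and grit into the fines and tough tissue into the coarse fractions. To explain the whole trend, however, the coarse material would need half the carrageenan content of the fine. That is unlikely for one lot in which carrageenan is a major component throughout the thallus, and mineral enrichment of the fines would lower their yield. The planned 90 °C, 120 minute extractions provide a check, since similar yields there would exclude a large compositional difference.

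The plateau could be mistaken for complete extraction. The seaweed's own potassium, roughly 10 mM once dispersed, helps keep some kappa-rich polymer ordered and poorly soluble at 45 °C. Swollen residue also retains perhaps 10 to 20% of the liquid. These effects can set the height of the plateau, but are unlikely to create the twofold rise.

The supported conclusion is that, at 45 °C and 30 minutes, reducing particle size roughly doubles the recovered crude carrageenan, most likely through shorter diffusion paths and more broken cells, and that milling below about 100 μm adds little. That threshold applies to these conditions. Coarse fractions should catch up with longer or hotter extraction, and the 90 °C results will show how much the plateau leaves behind.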